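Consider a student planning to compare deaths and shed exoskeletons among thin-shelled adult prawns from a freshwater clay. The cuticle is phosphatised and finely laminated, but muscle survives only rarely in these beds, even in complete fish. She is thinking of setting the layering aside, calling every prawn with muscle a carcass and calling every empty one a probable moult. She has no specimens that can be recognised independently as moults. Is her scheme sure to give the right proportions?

A moult never contains the animal's body muscle, whereas a carcass contains it only if it has been preserved. An empty specimen therefore suggests moulting only in beds where muscle routinely survives.

For this clay, the answer is no. Muscle may have decayed or never mineralised in many carcasses, and her scheme would call them moults. Even where muscle is routinely preserved, the approach is workable without being of established accuracy.

She is nevertheless right to set the layering aside. Moults of thin-shelled fossil prawns can retain endocuticle lamination, including its fine inner laminae, so relying on it risks counting moults as deaths. This is known from limited observations of one freshwater species. Checking her own would require comparing carcasses with independently recognised moults, which she lacks. A missing carapace would offer support only in an otherwise articulated body covered rapidly in quiet water.

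She should search under visible and 365 nm ultraviolet light, remembering that cuticle also glows. She should then report specimens with confirmed body muscle as a minimum number of carcasses and leave the rest indeterminate.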